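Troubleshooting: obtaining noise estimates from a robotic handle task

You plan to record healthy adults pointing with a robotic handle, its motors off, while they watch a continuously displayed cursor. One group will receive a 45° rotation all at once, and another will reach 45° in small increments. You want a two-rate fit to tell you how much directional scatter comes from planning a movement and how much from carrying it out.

The main thing to change is the assumption of constant planning noise. Residual variance increases quickly under a sudden rotation and slowly under a ramp. Expect a constant fit with equal fast and slow planning variances to return about half again as much execution variance as the model below.

1. Give the slow state planning variance s² and the fast state s² + κ²(m² + P), with κ free. Obtain the fast state's mean m and variance P by running the model forward through each group's schedule. Never substitute filter estimates based on recorded movements.

2. Calculate the likelihood with a generalized Kalman filter, putting execution noise in both the output and the state update. This works, though it has no demonstrated edge over a standard filter. Confirm that the full output covariance matrix gives the same likelihood. If you estimate how much execution noise learners discount, interpret only the group value, since individual values are unreliable.

3. Fit constant noise, error-scaled planning noise and error-dependent execution noise as alternatives.

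4. Calculate residual variance and lag-one autocovariance in 21-trial moving windows, average within each group, and overlay the predictions. Read these beside AIC, which cannot clearly tell scaled planning noise from error-dependent execution noise.

Why does the scatter grow? The evidence leans toward noisier planning. A planning fluctuation survives into the next reach and raises autocovariance, while an execution slip prompts a correction the other way. At sudden onset, group-mean autocovariance goes up. What makes planning noisier remains unknown, since the fast state and recent errors are both large early on.

Let the sudden-onset group decide. Keep constant noise if it reproduces both traces, and vary execution noise if variance rises while autocovariance drops. If both rise, report estimates from varying planning noise under both scalings.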